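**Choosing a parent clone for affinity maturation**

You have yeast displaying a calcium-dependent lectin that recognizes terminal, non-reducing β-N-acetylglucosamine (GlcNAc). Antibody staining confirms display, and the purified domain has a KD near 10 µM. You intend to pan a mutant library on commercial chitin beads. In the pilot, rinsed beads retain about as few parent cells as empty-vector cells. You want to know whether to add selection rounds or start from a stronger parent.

Postpone that choice until you have repeated the pilot with beads partially digested by chitinase. The parent may be perfectly adequate.

**Likely cause.** A pocket that encloses the terminal sugar cannot grip the middle of a chain. Each long chitin chain offers one suitable end, which may be buried. A cell needs several weak bonds at once to survive washing, so scarce ends can abolish adhesion. Extra rounds on such beads could simply enrich sticky clones.

**Remedy.**

1. Rinse away the storage liquid and set aside untreated beads for comparison.
2. Treat the remainder with mixed endo- and exochitinases, for example from *Trichoderma viride*. Cuts within chains supply new ends.
3. Try 0.1–1 mg/mL enzyme at pH 6 and 25 °C, removing portions at 15, 60 and 240 minutes. These conditions are unvalidated, so test each portion.
4. Wash well, since released GlcNAc and diacetylchitobiose compete at micromolar levels.
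5. Suspend fluorescently stained yeast in binding medium with 10 mM CaCl₂. Combine cells and beads 3:1, testing parent and empty-vector cells on treated and untreated beads.
6. Add 1 mL medium to 200 µL of mixture, invert, and wait two minutes. Invert again, allow ten seconds of settling, and remove the supernatant. Repeat once.
7. Calculate attached/(attached + free) over about ten comparable fields per condition. This fraction omits cells already washed away. Do not count yeast clumps as adhesion. Calcium-dependent clumps should disperse in a separate aliquot given 25 mM EDTA.

**Decision.** If only the parent coats digested beads, and free GlcNAc blocks it, keep that parent. Pan on beads given the mildest digestion that clearly separates the strains and leaves the beads intact. Reconsider the parent if no treatment helps. Support for this remedy is limited to one lectin and one bead source, with end exposure inferred, so confirm it before committing the library.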